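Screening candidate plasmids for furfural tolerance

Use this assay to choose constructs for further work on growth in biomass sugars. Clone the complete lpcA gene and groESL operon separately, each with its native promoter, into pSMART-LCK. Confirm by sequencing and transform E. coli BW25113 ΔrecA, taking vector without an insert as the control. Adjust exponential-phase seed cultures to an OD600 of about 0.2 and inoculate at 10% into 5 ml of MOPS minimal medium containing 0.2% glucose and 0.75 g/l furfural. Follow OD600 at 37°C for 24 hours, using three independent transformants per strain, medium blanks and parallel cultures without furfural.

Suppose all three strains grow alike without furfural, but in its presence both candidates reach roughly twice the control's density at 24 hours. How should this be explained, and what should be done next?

Your furfural-free cultures argue against a general growth advantage or a difference in plasmid burden, and the independent transformants make a chance host mutation unlikely. I would still consider whether density could mislead, since changes in the envelope or cell shape can alter scattering. However, that would need to double the OD per unit biomass, only under furfural, for two unrelated inserts. Better growth is much more likely.

The other question is what a 24-hour difference represents. E. coli reduces furfural to the less toxic furfuryl alcohol, often during an extended lag, and 0.2% glucose caps the final yield. A lead of just one doubling would give your result, and the control may catch up later. That affects how you describe the benefit, but earlier recovery is still useful tolerance, and your growth curves will show whether lag or growth rate changed.

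I would conclude that both constructs improve furfural tolerance under these conditions and advance both. Extra GroESL plausibly helps fold proteins damaged by the stress. LpcA, sedoheptulose-7-phosphate isomerase, supplies a precursor for the lipopolysaccharide core and may help through the envelope or pentose phosphate metabolism, although this screen establishes neither mechanism.

Next, compare lag and growth rate across roughly 0.5 to 1.5 g/l furfural, and measure furfural disappearance to distinguish faster detoxification from better growth in its presence. Then test xylose, glucose and xylose mixtures, and real hydrolysate in your intended production strain, including a construct that combines both inserts.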